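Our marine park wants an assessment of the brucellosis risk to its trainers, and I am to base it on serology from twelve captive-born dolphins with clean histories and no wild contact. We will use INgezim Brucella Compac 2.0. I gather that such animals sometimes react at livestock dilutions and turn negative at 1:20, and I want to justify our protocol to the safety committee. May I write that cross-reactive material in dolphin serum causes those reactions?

No, offer that only as a candidate. Nonspecific or cross-reactive material might obstruct the kit's antibody when serum is concentrated. Small amounts of real Brucella antibody could also account for the reactions, though your animals' backgrounds make that the weaker contender.

The effect alone justifies your protocol. You can write: "At this kit's 40% cut-off, approximately one in four zoo dolphins considered brucellosis-free is positive at 1:5, and one in fifteen at 1:10. These reactions are absent at 1:20, where culture-positive striped dolphins are still detected. At 1:40, an infected animal can be missed."

Following the livestock instructions could therefore have your committee restricting contact with healthy animals. Put 5 µL serum and 95 µL diluent in each well, measure absorbance at 450 nm, and obtain percent inhibition from 100 × [1 − (sample absorbance / negative control absorbance)].

Tell the committee that the setting is provisional, with no firm figure for how often it overlooks infection. Base the assessment on results at 1:20 and 40%, and keep the trainers' normal hygiene measures in place.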